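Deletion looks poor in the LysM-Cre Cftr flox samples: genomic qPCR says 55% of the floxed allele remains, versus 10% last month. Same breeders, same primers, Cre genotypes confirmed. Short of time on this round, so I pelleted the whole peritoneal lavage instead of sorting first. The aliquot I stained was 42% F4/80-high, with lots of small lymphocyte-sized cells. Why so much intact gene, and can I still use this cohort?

The extra intact gene almost certainly comes from skipping the sort. LysM-Cre deletes in myeloid cells, so the lymphocytes in whole lavage keep their floxed alleles. If 42% of cells are macrophages retaining 10%, and the other 58% retain everything, you would expect about 62% intact. Some deletion in F4/80-low macrophages and neutrophils would bring that close to your 55%.

The cohort is very probably fine. To confirm it:

1. Sort F4/80-high, CD11b-positive cells from any remaining cells or a spare littermate. If time is short, plate the lavage for one to two hours, wash three times with warm PBS and lyse the adherent cells. This is less pure, so expect somewhat more than 10% intact.
2. Repeat the qPCR alongside last month's sorted DNA and a Cre-negative floxed control. A result around 10 to 20% settles it. Only suspect poor recombination if demonstrably pure macrophages still read high.

If only the pelleted DNA remains, a PCR across the deletion will confirm that recombination occurred, though it won't establish the efficiency in macrophages. Any RNA or protein measurements from those pellets will carry the same lymphocyte dilution, so don't compare them directly with last month's sorted samples.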